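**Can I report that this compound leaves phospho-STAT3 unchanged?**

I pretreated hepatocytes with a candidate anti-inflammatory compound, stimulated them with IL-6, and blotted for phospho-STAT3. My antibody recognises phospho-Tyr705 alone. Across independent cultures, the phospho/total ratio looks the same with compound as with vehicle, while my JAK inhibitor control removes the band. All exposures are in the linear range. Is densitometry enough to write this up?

**Best answer**

Yes, go ahead with densitometry. A flat phospho-band can hide a response when the antibody accepts either or both of two neighbouring phosphates. A molecule can then drop from two phosphates to one and still be detected, and you would need to capture the digested peptide and measure each form by mass spectrometry. Your antibody reads only Tyr705. A molecule that loses that phosphate stops contributing to the band, so there is no partly phosphorylated form to prop up the signal.

Subtract background, divide phospho-STAT3 by total STAT3 for each sample, and divide each treated value by its matched vehicle value. Plot the independent cultures and give a confidence interval for the fold change, so readers can see how large an effect you could have missed. Show the JAK inhibitor lanes too, because they establish that the assay detects inhibition.

You can then say that the compound caused no detectable change in IL-6-induced Tyr705 phosphorylation at the dose and time you tested.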